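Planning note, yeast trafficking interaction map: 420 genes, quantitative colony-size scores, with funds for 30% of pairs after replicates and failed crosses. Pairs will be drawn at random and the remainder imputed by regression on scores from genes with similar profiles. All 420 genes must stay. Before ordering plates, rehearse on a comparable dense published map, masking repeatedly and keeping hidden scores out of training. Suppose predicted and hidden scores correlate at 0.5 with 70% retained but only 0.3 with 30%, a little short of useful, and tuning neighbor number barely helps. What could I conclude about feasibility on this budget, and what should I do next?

With 420 genes there are 87,990 pairs, and you can afford about 26,400. Drawn at random, those give each gene roughly 126 scores, but two genes can only be compared on partners measured for both. That overlap is about 205 partners at 70% retention and just 38 at 30%. Since most interactions are near zero, those 38 may contain very few informative scores. The regression could be choosing neighbors largely by accident, which would explain why changing their number barely helps.

Repeated masking rules out an unlucky draw, and keeping hidden scores out of training deals with leakage. Your own map may differ in noise, but a comparable one is a reasonable guide. So I'd believe the 0.3 as an estimate for random sampling with this regression. It doesn't establish that the budget is inadequate, because you also get to choose which pairs to measure.

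For the same money, you could cross about 68 reference genes against everything. All 420 genes stay, and every comparison rests on the same partners, nearly twice as many as before. If those references span the trafficking complexes and tend to interact strongly, the gain in information could be larger still, though whether panels actually impute better than random pairs has varied from lab to lab. The catch is that no pairs among the remaining genes would be measured, leaving your regression little to borrow there. A panel of 40 costs about 16,000 pairs and leaves over 10,000 for that purpose. Its overlap is only about 48, so the benefit would depend mostly on choosing informative references, and pathways they miss could remain poorly predicted.

Hold the plate order and rerun the rehearsal at the same total cost, with a few panel sizes and the remainder drawn at random. Choose references from annotation or revealed scores only, since picking them from the full map would flatter the design, and compare against random sampling on the same hidden pairs. If a panel design reaches useful accuracy, order it. If none does, plan on a partial map of measured interactions unless you can fund more coverage.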